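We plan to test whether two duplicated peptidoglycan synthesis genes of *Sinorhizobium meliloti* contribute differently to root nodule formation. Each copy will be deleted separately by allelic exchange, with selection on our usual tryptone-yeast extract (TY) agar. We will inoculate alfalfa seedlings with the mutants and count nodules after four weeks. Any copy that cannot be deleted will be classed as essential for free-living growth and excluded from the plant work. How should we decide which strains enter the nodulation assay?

The exclusion rule will require more than failure on TY, since a selection medium can miss a viable wall mutant. In walled *Kitasatospora viridifaciens*, selection on routine maltose-yeast extract medium (MYM) yields no *murG* deletions. Selection on high-sucrose L-phase medium (LPMA) does, and those mutants then develop and sporulate normally on MYM, with a second enzyme substituting for MurG. High osmolarity might induce the backup gene, or LPMA might sustain fragile cells until a compensating mutation arises.

Our genes also have potential backups, and a false essentiality call would remove half of the plant comparison. Whether LPMA will help in *Sinorhizobium* is something we will have to find out, as follows.

1. Check that the parent grows on complete LPMA, including horse serum, and that our selection works there. Avoid *sacB* counterselection, which would conflict with a sucrose-rich medium.
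2. For each gene, split one batch of cells receiving the knockout construct between selective TY and selective LPMA. Treat a deletion of a known dispensable gene identically.
3. Keep the LPMA arm on that medium through every crossover and purification, until sensitive PCR detects no intact copy of the target. Use primers that distinguish the two duplicates.
4. Report PCR-confirmed deletions per colony screened for each gene and medium. If the control fails on a medium, repair the procedure before interpreting that arm.
5. Transfer confirmed mutants to TY and compare their growth and antibiotic sensitivity with the parent's, since ordinary-looking colonies can conceal wall defects.
6. Grow mutant and parent inocula under matching conditions, then compare nodules per plant.

A copy that resists deletion on both media while the control succeeds will be listed as a candidate essential gene and assigned to conditional depletion. Every confirmed mutant that grows after transfer will enter the nodulation assay, whichever medium produced it.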